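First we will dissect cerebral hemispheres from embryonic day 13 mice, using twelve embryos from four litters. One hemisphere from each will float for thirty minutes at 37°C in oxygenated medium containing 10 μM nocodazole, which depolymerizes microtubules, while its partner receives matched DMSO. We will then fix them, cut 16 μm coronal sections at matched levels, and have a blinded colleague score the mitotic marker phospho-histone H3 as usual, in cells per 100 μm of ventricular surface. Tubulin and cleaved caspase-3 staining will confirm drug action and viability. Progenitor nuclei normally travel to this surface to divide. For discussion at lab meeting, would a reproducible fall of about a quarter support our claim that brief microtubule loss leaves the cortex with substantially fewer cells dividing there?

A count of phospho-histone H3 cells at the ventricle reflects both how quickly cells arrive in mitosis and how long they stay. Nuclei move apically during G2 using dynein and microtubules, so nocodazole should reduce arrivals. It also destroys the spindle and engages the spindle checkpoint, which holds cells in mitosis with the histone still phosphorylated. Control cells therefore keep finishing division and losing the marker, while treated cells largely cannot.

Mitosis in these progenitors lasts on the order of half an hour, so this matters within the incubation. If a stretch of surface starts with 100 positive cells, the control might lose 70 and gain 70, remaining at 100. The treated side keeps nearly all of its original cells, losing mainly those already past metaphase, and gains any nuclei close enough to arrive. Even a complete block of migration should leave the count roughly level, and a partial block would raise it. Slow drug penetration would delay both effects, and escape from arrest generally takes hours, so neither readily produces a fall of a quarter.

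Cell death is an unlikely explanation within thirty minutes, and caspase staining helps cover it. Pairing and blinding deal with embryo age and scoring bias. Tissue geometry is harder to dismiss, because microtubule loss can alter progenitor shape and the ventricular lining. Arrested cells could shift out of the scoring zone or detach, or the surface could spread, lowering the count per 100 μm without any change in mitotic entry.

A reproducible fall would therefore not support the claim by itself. The argument for a level count applies to a fixed group of cells, whereas the score uses a fixed length of surface. If tall progenitors shorten without losing volume, they must widen. The same 100 mitotic cells spread along 1.25 times the length would score as 80, producing most of the proposed fall with none missing.

The set-up cannot tell us whether tissue really moves that far in thirty minutes. A small amount of experimental evidence suggests that it can, with the wall thinning as its surface lengthens. Laboratories do not all find this, so it needs measuring in these hemispheres.

The plan should be to count every apical mitosis between matched anatomical landmarks, reporting the traced length alongside. Enlarged endfeet viewed en face would help show whether spreading perpendicular to the sections also needs correcting. Any remaining deficit should be described as fewer mitotic cells at the surface, since the marker includes arrested cells and displacement remains possible. Raw density is clearly insufficient, although how much of the fall will survive is uncertain.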